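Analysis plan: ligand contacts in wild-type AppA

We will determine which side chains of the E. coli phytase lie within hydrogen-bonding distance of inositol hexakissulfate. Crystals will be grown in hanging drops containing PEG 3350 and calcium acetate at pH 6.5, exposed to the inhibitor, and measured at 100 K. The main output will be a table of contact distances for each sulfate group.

Contacts will be measured from crystals soaked at pH 3.0. Unoptimized soaks give no inhibitor density, probably through weak binding, since potency drops about a hundredfold between glycine at pH 3.0 and acetate at pH 5.5.

Crystals will spend 15 minutes at 16 °C in fresh 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, with calcium acetate omitted. Cryoprotection will change only the PEG, to 22%, and the glycerol, to 30%. We will tabulate distances only where omit density covers the whole ligand.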